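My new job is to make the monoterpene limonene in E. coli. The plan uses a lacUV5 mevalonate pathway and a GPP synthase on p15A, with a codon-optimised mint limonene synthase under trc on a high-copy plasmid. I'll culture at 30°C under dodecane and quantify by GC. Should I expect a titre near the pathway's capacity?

Several added enzymes will be filling a pool that just one is meant to empty. If that one falls behind, it sets the output, and the growing pool may inhibit its own supply. I suspect that limonene synthase will leave GPP unused, and that I'd mistake the resulting titre for the pathway's ceiling.

With sesquiterpenes, trc can yield too little synthase, and FPP feedback on mevalonate kinase probably worsens matters. T7 can triple titre with bacterial enzymes, yet may add only a fifth with a plant one. For limonene, that gives me only a reason to check.

I'll build T7 and trc versions on the same ColE1-type backbone, both in DH1(DE3), leaving the upstream plasmid moderate and unchanged. I'll compare them at 24, 48 and 72 hours. If expression is limiting, T7 should give more soluble synthase and more limonene, and I'll adopt it.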